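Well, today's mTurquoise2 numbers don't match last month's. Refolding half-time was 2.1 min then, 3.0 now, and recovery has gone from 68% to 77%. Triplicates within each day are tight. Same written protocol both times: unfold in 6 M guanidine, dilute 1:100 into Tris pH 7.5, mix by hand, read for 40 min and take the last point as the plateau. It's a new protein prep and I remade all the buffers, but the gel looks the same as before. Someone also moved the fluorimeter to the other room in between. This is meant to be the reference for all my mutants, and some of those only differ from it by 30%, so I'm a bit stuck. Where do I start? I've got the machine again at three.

Start with temperature. A cooler room is my best bet, because a few degrees can slow refolding noticeably and also improve recovery by reducing aggregation. Before three, measure the temperature in both rooms and put your buffer in a 25 °C bath. Use a thermostatted holder if there is one, and measure the liquid in the cuvette either way.

The buffers come next. Check the Tris pH at working temperature, since it rises about 0.03 units per degree of cooling, and check the guanidine by refractive index if you can. Weak guanidine or a shorter incubation can leave some protein folded, which inflates recovery and shows up as a high starting signal. The prep is third: a lower true concentration can improve recovery without looking different on a gel, so compare absorbance at 280 and 434 nm.

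At three, run the new prep in duplicate at today's room temperature and at your best estimate of the old one, each with a matched native reference. If the half-time returns to about 2.1 minutes, you have your answer. If not, hold temperature fixed and swap in the old buffers, then the old protein, if any remain. If the booking is short, do one run of each, temperature first.

Meanwhile, refit both days' traces with a free plateau and time zero at mixing. Fluorescent proteins often have a slow phase, and if the signal is still climbing at 40 minutes, using the last point biases both numbers.

Even if you never recover last month's value, your tight triplicates suggest that 30% differences are measurable within a day. Run mTurquoise2 at the start and end of every session at a fixed temperature, report each mutant relative to it, and confirm close calls on three separate days, ideally with a second prep.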